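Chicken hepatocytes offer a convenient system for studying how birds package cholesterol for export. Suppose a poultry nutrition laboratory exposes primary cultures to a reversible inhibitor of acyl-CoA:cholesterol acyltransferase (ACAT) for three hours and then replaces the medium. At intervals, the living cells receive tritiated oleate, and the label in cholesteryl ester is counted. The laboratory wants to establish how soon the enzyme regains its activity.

These counts reflect cholesterol supply as well as working enzyme. Unused cholesterol gathers around ACAT within minutes of inhibition, and its esterification after washout can drive labeling above control levels. Dividing by total cholesterol cannot correct such a local change.

Recovery should therefore be measured in solubilized cells given excess cholesterol.

1. Harvest identically washed inhibitor and vehicle cultures over two hours, including samples taken before washout.
2. Lyse them in buffer containing 2.5% CHAPS and 1 M KCl.
3. Combine 10 µL lysate with 100 µL mixed micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate), and chill for five minutes.
4. Incubate with 10 nmol albumin-bound radiolabeled oleoyl-CoA for ten minutes at 37°C.
5. Extract the lipids, isolate cholesteryl ester by TLC, and express blank-corrected counts per milligram of protein relative to time-matched vehicle.

Inhibition can survive the detergent and dilution, but confirm this for each compound by showing dose dependence in unwashed cultures. Because the procedure comes from mammalian cells, also verify linearity with time and protein in avian lysates.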